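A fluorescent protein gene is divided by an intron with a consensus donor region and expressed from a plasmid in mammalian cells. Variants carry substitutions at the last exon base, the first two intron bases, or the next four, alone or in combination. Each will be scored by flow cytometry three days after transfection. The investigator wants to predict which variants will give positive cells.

A cell scores positive when its accumulated protein exceeds a threshold. Roughly, this requires N × s × k > T, where N is plasmid copy number, s is the productively spliced fraction, k is fluorescence per fully spliced plasmid's output, and T is the gate.

The required splicing fraction is therefore T/(Nk), which is small in heavily transfected cells. Predicting darkness from one donor substitution assumes that s falls below even this. Consensus flanks probably preserve enough U1 pairing to prevent that.

Count hits accordingly. With either donor base changed and both flanks intact, predict a substantial positive population, possibly near the parent's. With both donor bases changed, or one plus an altered flank, predict background. Altering both flanks can also silence a canonical donor.

The inequality shows why similar percentages need not mean similar brightness or splicing, so measure intensity and RNA for those questions. Support comes from a single overexpressed intron. Test your variants beside the parent, and do not assume the pattern holds for weak donors or endogenous genes.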